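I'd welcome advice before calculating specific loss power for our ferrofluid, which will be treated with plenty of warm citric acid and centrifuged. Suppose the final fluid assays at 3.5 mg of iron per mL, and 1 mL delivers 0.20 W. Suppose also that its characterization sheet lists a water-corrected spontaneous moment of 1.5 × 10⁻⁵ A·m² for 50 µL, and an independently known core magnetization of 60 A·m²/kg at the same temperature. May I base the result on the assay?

Yes, the usual calculation holds for this fluid. Heavy treatment with warm citric acid followed by centrifugation often leaves around half the iron outside magnetic particles. When that happens, the assay overstates the mass producing heat and the particles appear weaker than they are. Your sheet lets you see whether that applies.

Divide the spontaneous moment by the core magnetization: 1.5 × 10⁻⁵ A·m² divided by 60 A·m²/kg is 0.25 mg of magnetic oxide. In 50 µL, that makes 5.0 mg/mL. The oxide is about 70% iron, so magnetic iron comes to 3.5 mg/mL, matching the assay. Because your core magnetization is independently known, the agreement does not rest on a convenient assumption.

Both routes therefore give the same mass, and there is nothing to correct. Convert the assayed 3.5 mg of iron in the heated milliliter to 5.0 mg of oxide, and divide 0.20 W by that. Go ahead with 40 W per gram of oxide, or about 57 W per gram of iron, giving the field amplitude and frequency.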